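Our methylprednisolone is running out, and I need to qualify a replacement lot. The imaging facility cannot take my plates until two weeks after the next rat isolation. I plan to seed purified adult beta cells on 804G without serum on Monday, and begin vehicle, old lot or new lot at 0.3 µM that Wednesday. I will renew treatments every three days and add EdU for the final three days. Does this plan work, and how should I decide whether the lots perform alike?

Your plan works. A distant imaging date causes trouble when it leads someone to postpone the first dose, since these cells can be viable yet unresponsive to glucocorticoids by day 6. Monday to Wednesday puts your first dose on day 2, within the responsive period. Continued treatment sustains recruitment through your endpoint, so proceed with a normal side-by-side lot check.

1. Decide beforehand how much difference between lots you can accept, using your assay's usual variability as a guide.
2. Prepare both stocks in the same solvent at the same concentration, and match the final solvent level in all wells.
3. On Monday, day 0, seed in Ham's F10 with 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX. Allocate replicate wells for baseline counts, labeling and final counts, spreading treatments across the plate.
4. On day 2, count the baseline wells and start the three treatments.
5. Renew medium and treatments on days 5, 8 and 11. Include 10 µM EdU in the labeling wells at the last change.
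6. On day 14, fix those wells and score the EdU-positive fraction. Count live cells across the whole of each parallel well with Hoechst and propidium iodide.
7. Subtract vehicle labeling from each lot's labeling. Express final live counts relative to vehicle and also relative to baseline, because DNA synthesis alone does not establish expansion. Active material should increase numbers by roughly half.
8. Repeat with independent isolations, and calculate the paired difference between lots with its confidence interval.

Accept the replacement if both lots exceed vehicle and that interval lies within your chosen margin. If only the old lot works, remake the new stock and retest it before contacting the supplier. If neither works, check the dilutions, medium glucose and EdU reagents.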